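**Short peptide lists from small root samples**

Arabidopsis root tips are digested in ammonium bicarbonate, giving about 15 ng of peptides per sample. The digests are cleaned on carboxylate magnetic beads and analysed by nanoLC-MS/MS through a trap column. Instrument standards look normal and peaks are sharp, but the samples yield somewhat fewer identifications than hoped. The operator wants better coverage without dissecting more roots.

**Likely cause:** Peptides are probably adsorbing to surfaces during clean-up.

**Remedy:** Add polyethylene glycol (PEG) before the beads. Despite its reputation as a contaminant, it can more than repay these losses.

1. Make a 2% aqueous stock from equal parts PEG 200, 400, 600, 3000, 4000 and 8000. Add 0.75 µL to 14.25 µL of digest, giving 0.1%.
2. Add 6 µL of washed beads (50 µg/µL, 1:1 hydrophilic and hydrophobic) and 399 µL of acetonitrile. Mix, stand for 5 minutes, magnetize for 2 and remove the supernatant.
3. Wash twice with 500 µL of acetonitrile, then elute twice with 54 µL of 2% acetonitrile.
4. Spin the pooled eluates (20,000 × g, 10 minutes). Concentrate and acidify the supernatant, including 0.001% PEG 20,000 in the vial.

**Caution:** Do not substitute SDS. Although 5% is manageable at 250 ng, near 10 ng even 1% broadens peaks and can cost about three quarters of identifications.

**Confirmation:** The best dose is uncertain. Run 0, 0.01 and 0.1% PEG in triplicate beside unprocessed clean digest, and keep the lowest fully effective level.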